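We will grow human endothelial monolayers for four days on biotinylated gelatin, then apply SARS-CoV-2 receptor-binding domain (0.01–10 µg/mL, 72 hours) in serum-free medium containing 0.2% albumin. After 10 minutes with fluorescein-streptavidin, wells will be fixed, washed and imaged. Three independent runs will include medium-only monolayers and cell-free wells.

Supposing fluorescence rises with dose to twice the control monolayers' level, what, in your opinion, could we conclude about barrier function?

Following the streptavidin, I see it pass from the medium through openings in the monolayer and bind the biotin underneath, where it stays through washing. Some could be taken up by cells or fixed onto them, but ten minutes allows little uptake, and nonspecific retention would have to rise substantially with dose to produce this pattern. The images should readily distinguish that from staining between cells.

I also wonder whether the biotinylated gelatin stays put for a week. Endothelial proteases could remove some, which cell-free wells wouldn't reveal. However, extra digestion would tend to remove binding sites and understate leakage, so it is an unlikely source of the increase.

Finally, the tracer could reach patches vacated by dying cells. The controls share the 72 serum-free hours, so starvation alone cannot explain a dose response. Additional cell loss caused by treatment would still breach the barrier, and nuclear counts would distinguish it from junctional opening.

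I would conclude that the receptor-binding domain preparation dose-dependently weakens the barrier to a protein-sized tracer under these conditions. The doubling reflects more accessible substrate at 72 hours, and I would report it as that, without implying a doubled permeability coefficient or a particular mechanism.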